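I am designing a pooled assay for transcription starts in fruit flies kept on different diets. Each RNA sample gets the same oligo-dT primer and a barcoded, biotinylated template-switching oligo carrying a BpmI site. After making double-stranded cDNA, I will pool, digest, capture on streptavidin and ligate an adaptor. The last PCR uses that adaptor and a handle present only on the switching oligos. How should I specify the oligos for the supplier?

Specify 5′ biotin-TEG on every switching oligo and on the oligo-dT primer itself. Reserving biotin for the switching oligos looks cleaner, but a free primer end can yield primer-containing artifacts that travel with genuine tags. The bulky modification should discourage their formation. Your last PCR still selects 5′ ends, since captured tail fragments have no handle.

The evidence is sparse and involves a different enzyme. Before scaling up, prepare one fly RNA sample with each primer version and compare the share of unfiltered reads carrying primer sequence on either strand.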